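Living things often look more vulnerable in the laboratory than they are at home. Heartworm larvae grown in culture are paralysed by drug concentrations far below those needed for larvae of the same age taken from animals. The cultured worms wriggle convincingly, but they are stunted, and their frailty is probably the explanation.

Or take Staphylococcus aureus and targocil, which blocks export of a cell wall polymer. A modest dose stops growth in broth, yet in human serum the polymer can pile up despite a far larger one. Nobody knows why. In both cases, a challenge that wins in an artificial setting promises too much about a realistic one.

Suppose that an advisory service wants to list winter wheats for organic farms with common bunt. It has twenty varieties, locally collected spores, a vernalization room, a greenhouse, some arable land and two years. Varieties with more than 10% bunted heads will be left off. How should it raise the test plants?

Any choice that replaces the farm's conditions risks measuring a susceptibility that farmers would never see. Here wheat stands where the worms and bacteria stood, the fungus is the drug, and the cold room and greenhouse are the culture medium. The error falls on the grower, who loses good varieties from the list.

For bunt, this is a known hazard. Spores that overcome few resistance genes outdoors can overcome several more after long, constant chilling and indoor growth, probably because of the cold. Genes respond unequally, so no single adjustment rescues the 10% cutoff.

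The service should use its land. Coat seed with about 0.75 g of spores per 100 g, and sow in autumn into soil at 5–10 °C, with susceptible and resistant checks. Grow at least two randomized blocks, at roughly 140 plants per plot, in both years. Exclude varieties that repeatedly exceed 10% there, and treat any failure seen only indoors as unconfirmed.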